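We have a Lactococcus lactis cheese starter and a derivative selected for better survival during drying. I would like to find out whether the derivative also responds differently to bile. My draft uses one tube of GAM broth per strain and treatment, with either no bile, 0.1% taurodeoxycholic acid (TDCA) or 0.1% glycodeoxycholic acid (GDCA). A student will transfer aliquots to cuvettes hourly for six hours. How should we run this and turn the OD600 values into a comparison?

Each point on your curves comes from light scattered by an aliquot, which represents the culture only while that culture mixes and flows. GAM with 0.1% GDCA can lose that property during incubation, gradually becoming a solid despite looking normal at first. Aliquots taken along the way carry errors of unknown size and direction, which no blank can remove.

Prepare the GDCA tubes at 0.05% instead. Your TDCA treatment can stand, since sharing the deoxycholate core does not make it unworkable at 0.1%.

This behaviour is sparsely documented and may differ with lactococci. Have your student run a full six-hour rehearsal, with and without cells, checking hourly that each tube tilts and pipettes freely. Gelling in sterile tubes points to the medium, whereas gelling only in cultures suggests acid production or bile salt hydrolysis. In either case, lower the dose and repeat.

Then express each blank-corrected reading as a percentage of that strain's blank-corrected, bile-free reading at the same hour. Compare those percentages between strains, and use viable counts if you need to demonstrate death.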